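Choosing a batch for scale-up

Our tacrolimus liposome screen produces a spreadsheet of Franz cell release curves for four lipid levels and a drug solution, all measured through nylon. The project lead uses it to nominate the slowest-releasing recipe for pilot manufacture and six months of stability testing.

Confirm the ranking on a second membrane before nominating anything.

1. Run every recipe, especially the richest in lipid, on both materials at matched pore size, because membranes that agree on solution can order liposomes differently.
2. Compare rates, lags and drug extracted from used membranes, because slow, late release with high retention signals interference.
3. Give no credit for trailing far behind the solution, because the membrane can cause that.
4. Nominate using a membrane with consistently low retention and short lags, after checking the receptor for lipid, because vesicle passage inflates rates.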